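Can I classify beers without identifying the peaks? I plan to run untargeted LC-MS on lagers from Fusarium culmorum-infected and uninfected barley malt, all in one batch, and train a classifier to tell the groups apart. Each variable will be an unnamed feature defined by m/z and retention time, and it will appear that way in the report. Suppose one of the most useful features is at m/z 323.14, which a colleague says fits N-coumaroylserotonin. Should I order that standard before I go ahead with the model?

No, you can build the model with the features you have.

Your colleague's suggestion would matter if you put that name on the peak or designed an assay from the purchased compound. In small-scale lager from barley heavily inoculated with F. culmorum, the elevated feature at m/z 323.14 shares the formula of N-coumaroylserotonin and has a similar MS/MS spectrum, but it is a different compound. It elutes apart from the standard and gives a fragment at 131.05 where the standard gives 147.04. The name would be wrong, and a 323.1 → 147.04 transition could miss it. That kind of work calls for comparing retention and the acyl fragment with the standard first.

Your variables, however, are defined only by m/z and retention time. You claim no structure and borrow no transition. The classifier receives the same intensities whichever isomer produces them.

Align the features, normalize as you normally would, and test the classifier on beers held out from training and feature selection. Keep this peak in the model under its m/z and retention time.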